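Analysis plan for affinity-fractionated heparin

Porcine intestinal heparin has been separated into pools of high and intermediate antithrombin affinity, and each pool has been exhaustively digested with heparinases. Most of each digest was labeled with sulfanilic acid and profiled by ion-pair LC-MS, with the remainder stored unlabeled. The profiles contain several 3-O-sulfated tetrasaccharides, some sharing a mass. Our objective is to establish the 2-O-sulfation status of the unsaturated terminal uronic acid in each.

The primary readout will be sensitivity to Δ4,5 2-O-sulfatase. Resistance to Δ4,5-glycuronidase will leave a peak unassigned, regardless of control digestion, because these tetrasaccharides frequently escape cleavage with position 2 unsulfated. Cleavage will count only as support for a free hydroxyl.

Labeled digest (100 µL) will be diluted three- to fivefold in 5 mM sodium phosphate, pH 7.0, and receive 20 milliunits of sulfatase alone for 24 hours at room temperature. Untreated digest and a known 2-O-sulfated tetrasaccharide will serve as controls.

A positive call will require depletion at 265 nm with matching growth of a new or existing peak that is 79.96 Da lighter and elutes elsewhere. Unaltered peaks will be considered probably unsulfated at this position, and partly depleted peaks will be examined for coeluting isomers.

Unlabeled material will provide the cross-check, since terminal 2-O-sulfation shortens the wavelength of the 232 nm maximum by approximately 2 nm. Both reference types will be measured identically. Discordant calls will remain tentative, and important new structures will require standards or NMR.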